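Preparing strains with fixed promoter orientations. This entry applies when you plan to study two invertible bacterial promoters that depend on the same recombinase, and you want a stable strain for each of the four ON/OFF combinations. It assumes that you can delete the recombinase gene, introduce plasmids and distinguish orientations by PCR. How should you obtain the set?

One enzyme drives both switches, so deletion freezes them together. In Bacteroides fragilis YCH46, deleting BF2766 can return one combination, while plasmid restoration followed by curing yields all four. Other systems could differ.

1. Type several independent deletion lineages, because they might already suffice.
2. For missing combinations, supply the gene on a replicating, nonintegrating plasmid, and confirm by PCR that flipping resumes.
3. Passage separate cultures without antibiotic, and type about 30 sensitive clones, since plasmid loss refreezes orientations.
4. Restreak, and keep stable clones lacking plasmid and gene, because leftover recombinase permits switching.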